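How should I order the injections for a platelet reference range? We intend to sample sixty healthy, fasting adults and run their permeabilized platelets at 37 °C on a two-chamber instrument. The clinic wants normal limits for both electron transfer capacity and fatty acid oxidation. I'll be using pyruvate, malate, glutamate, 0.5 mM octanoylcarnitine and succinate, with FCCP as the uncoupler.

Best answer: You're defining an upper limit with a menu of inputs, and the obvious move is to use them all. But more ingredients guarantee more activity only if none gets in another's way. If one does, repeating the recipe across many samples just gives a precise estimate of a depressed value.

On your menu, octanoylcarnitine can lower uncoupled NADH-linked flux in platelets. The effect is unexplained and has no established size, so you can't correct for it afterwards. Your normal limits could sit too low, letting a patient tested without it pass despite reduced capacity.

Keep it out of the capacity chamber. Use pyruvate, malate, glutamate and succinate there, and titrate FCCP to the peak. Run fatty acid oxidation alongside with no FCCP: add ADP and 0.1 mM malate first, octanoylcarnitine next and cytochrome c last. Build that second range from the final flux minus the low-malate flux.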